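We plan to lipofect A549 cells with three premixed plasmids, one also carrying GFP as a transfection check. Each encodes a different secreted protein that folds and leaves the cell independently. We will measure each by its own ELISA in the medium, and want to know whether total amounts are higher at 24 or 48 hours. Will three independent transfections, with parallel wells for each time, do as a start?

Yes. One marker accompanying several plasmids does invite caution, because a label can misrepresent which cells are active, as when a reporter misses most newly activated heart fibroblasts. Only about half of expressing A549 cells show all three lipofected plasmids, so measuring a joint product per green cell would require a reporter on each.

Your cells will probably be just as mixed. However, your proteins needn't come from the same cell, and you measure each total directly. How expression is shared among cells cannot invalidate that comparison. Keep the single GFP check, divide each transfection mix between the two harvests, and compare times within each replicate.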